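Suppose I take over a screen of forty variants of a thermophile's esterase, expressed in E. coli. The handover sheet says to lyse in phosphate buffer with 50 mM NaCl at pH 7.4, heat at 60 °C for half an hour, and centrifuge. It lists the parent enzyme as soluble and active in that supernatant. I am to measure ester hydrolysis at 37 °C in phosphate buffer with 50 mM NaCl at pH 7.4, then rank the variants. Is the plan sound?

Each rate will come from whatever enzyme survives the heating, remains in the supernatant, and is still dissolved and working in the assay well. Most host proteins are lost along the way, which is why this preparation is so convenient.

I need to ask whether anything changes between the supernatant and the well. Solubility depends on pH, salt and the rest of the mixture, so a preparation made by heating at neutral pH can largely precipitate once it is acidified. I know of that from a passing observation on an archaeal reductase taken to pH 5.5, and the reason is unknown. If my assay were acidic, I would test an aliquot under those conditions before preparing forty samples.

But my two buffers are identical, with the same phosphate, the same salt and the same pH of 7.4. The enzyme will be assayed in the very solution in which it is recovered soluble and active. There is no acidification, so affinity resin would solve no problem here.

The plan is sound. I will heat, spin and assay as written.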